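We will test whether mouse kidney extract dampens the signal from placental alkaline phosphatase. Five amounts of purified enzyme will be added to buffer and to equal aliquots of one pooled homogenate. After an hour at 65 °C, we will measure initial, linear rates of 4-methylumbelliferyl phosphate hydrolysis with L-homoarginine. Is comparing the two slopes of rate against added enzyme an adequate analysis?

Review: Substrate exhaustion is no concern, since the rates are linear. The design does rely on inactivation, which can leave a sizeable remainder. Similarly, a supposedly inactive mutant of the immune chaperone TAPBPR still helps its client proteins reach the cell surface when overexpressed. Mouse kidney phosphatase can survive heat and homoarginine, so high renal readings ordinarily need vehicle controls and independent confirmation before being called reporter.

But that error requires attributing the total signal to the added enzyme. Here every kidney aliquot comes from one pool and carries the same native activity, which raises the intercept and leaves the slope unchanged. Proceed as proposed, fitting two ordinary regression lines and reporting their slope ratio with a confidence interval.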